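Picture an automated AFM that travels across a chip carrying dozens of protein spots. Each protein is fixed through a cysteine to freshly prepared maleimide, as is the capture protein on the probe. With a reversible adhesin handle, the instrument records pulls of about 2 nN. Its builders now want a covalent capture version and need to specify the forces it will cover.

They should provisionally specify less than before. Think about what each anchor has experienced. With reversible capture, a probe anchor is tugged again and again, and tension helps water open its succinimide ring, leaving a tougher linkage. With covalent capture, the first tug is also the last, so the ring has little chance to open. That account is likely, though unproven. The builders should keep their cantilevers, measure the new ceiling on a few spots, and retain reversible capture for the toughest proteins. Any attempt to strengthen the anchors must cover both chip and probe.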